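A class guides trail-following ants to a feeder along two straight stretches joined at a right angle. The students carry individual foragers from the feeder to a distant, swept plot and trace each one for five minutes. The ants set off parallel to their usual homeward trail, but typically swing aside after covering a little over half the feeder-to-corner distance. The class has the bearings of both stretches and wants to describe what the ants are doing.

**Does the short first run show that the ants gave up and began searching?**

It does not. Ants retracing a bent route can change legs after roughly two-fifths to four-fifths of the distance to the bend. They can do so with no trail odour or known scenery, apparently prompted by path integration, their running estimate of position. Direction is therefore the evidence to use.

**How should the students examine direction?**

They should divide tracks at turns above 60° that persist for at least 20 cm, then measure each second segment from its own start. A Rayleigh test uses Z = nr², where n counts ants and r is the length of their average unit heading vector. A significant result, with the nest-side stretch's inbound bearing inside the mean's 95% confidence interval, supports retracing. They should also check the bearings to the displaced nest position and the release point as alternatives.

**When may they call it search?**

They should test successive segments until headings scatter, remembering that small samples can conceal direction. Leg switching is documented in just one species, so their own headings must decide.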